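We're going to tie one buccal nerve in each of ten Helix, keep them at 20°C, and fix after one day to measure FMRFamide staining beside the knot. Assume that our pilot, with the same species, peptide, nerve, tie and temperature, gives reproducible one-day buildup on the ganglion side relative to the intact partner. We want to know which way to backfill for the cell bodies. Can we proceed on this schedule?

Yes. Early fixation and a search for buildup can fail when a nerve's only response is slow fading on the side disconnected from its cell bodies. Your pilot already shows a repeatable increase at one day under the very conditions you will use, so your planned readout fits.

Fix at one day, stain the tied and intact nerves together, and compare their mean intensities at the same imaging settings. Take buildup on the ganglion side as pointing to cell bodies at that end, and backfill toward the ganglion.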